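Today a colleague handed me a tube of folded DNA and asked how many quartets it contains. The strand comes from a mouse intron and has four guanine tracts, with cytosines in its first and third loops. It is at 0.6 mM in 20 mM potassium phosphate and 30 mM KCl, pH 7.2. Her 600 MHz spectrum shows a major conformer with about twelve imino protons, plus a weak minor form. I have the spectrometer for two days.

The obvious move is to divide twelve by four, perhaps run a cold spectrum for reassurance, and answer three. But those loop cytosines might pair on an outer quartet. Pairing raises their pKa above the free value of about 4.2, and switching between protonated and neutral states can broaden all four adjacent iminos into the baseline around neutrality. Cooling may not slow that motion enough, so I could get the same wrong answer twice. I need to vary pH.

1. I will keep her folded sample. Only if the mixture proves unworkable will I first compare fast and slow cooling on spare material at pH 5.8 and 7.2, keeping the salt modest.
2. I will record at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. The acidic points matter most. I must not reanneal between points, because that reshuffles the conformers.
3. At each point, I will check conformer ratios from resolved aromatic peaks. Iminos coming and going within a persistent fingerprint suggest local exchange. A fresh set of peaks suggests refolding, in which case the acidic count cannot describe her neutral sample.
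4. I will compare the number of H5–H6 TOCSY cross-peaks with the number of cytosines, since a shortfall warns of exchange or overlap. Moving guanine H8 shifts should help locate any affected layer.
5. I will integrate where intensity is fullest, probably below pH 6, treating alkaline spectra only as support because solvent exchange removes iminos too. The count is A/(4a), with A the major conformer's total Hoogsteen imino area and a its average resolved one-proton area. Counting peaks would miss merged protons.
6. I will confirm every quartet through cyclic H1–H8 NOEs at that pH, ordering site-specific nitrogen-15 labels for overlaps.

The mechanism is inferred from slim evidence, and this fold may have a different pH window or none. The titration will tell me.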